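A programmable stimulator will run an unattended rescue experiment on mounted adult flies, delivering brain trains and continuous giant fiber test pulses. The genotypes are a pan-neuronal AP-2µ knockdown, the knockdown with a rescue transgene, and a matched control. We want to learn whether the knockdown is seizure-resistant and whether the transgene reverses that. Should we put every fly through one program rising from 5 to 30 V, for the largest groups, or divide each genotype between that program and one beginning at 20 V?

Start from what the machine records. It logs whether a fly seizes at a given voltage after everything earlier in the program. Turning that record into a threshold requires the earlier events to have no effect.

Suppose that is so, and each fly has a fixed threshold T. Any program ending at 30 V will then find all flies with T ≤ 30 V. Writing L and H for the fractions seizing with the low and high starts, we get L = H = P(T ≤ 30 V), apart from sampling error. The difference H − L therefore tests the assumption. One program gives only L, however many flies it uses.

For this knockdown, expect a large difference, since few seize from 5 V and most from 20 V. It looks more resistant than controls only with the low start. The schedule is the likely cause, though not a proven one, and automation retains its three extra trains, roughly 15 extra minutes and additional monitoring pulses. An apparent rescue on that program alone need not be a change in threshold.

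The design follows from this. Randomize each of the three genotypes between the programs within the same sessions, because the gap varies by genotype. Set one program to 5, 10, 15, 20, 25 and 30 V and the other to 20, 25 and 30 V, with five-minute intervals and identical monitoring. Calculate L, H and their difference, with a confidence interval, for each genotype. Summarize first-seizure voltages separately, from low-start responders only.

Wherever H clearly exceeds L, report that the result depends on the schedule, and prevent the software from scoring low-start non-responders as thresholds above 30 V. Take the divided design, and judge rescue by comparing the genotypes within each program.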